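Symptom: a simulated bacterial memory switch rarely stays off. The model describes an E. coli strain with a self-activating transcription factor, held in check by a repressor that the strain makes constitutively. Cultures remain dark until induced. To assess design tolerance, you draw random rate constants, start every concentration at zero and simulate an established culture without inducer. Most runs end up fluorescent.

Check the starting repressor level. Real cells already contain repressor, whereas your simulated cells must first make it. Meanwhile, leaky activator expression can latch the switch on, even with parameters that could hold it off. For each parameter set, hold the activator at zero, set the repressor's mRNA and protein derivatives to zero, and solve. Here mRNA equals transcription rate divided by its loss constant, and protein equals mRNA times translation rate divided by the protein's loss constant. Start from those values, rerun the same draws and report both success fractions.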